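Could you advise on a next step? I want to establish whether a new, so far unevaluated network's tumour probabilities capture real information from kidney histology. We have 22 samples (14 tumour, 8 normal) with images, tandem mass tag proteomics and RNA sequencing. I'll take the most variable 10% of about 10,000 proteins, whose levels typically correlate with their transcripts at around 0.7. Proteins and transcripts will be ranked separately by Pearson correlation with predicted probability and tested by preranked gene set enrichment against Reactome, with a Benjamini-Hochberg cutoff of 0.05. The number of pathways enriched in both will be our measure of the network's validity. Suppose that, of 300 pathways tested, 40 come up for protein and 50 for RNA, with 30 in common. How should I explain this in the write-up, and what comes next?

Let's start with the tempting calculation. Independent lists of 40 and 50 pathways out of 300 would share about seven, so 30 looks impressive. But our lists come from the same samples, and proteins track their transcripts at around 0.7.

Suppose we replace the network with 22 random numbers. A protein that happens to correlate with them will usually have a transcript that does too, so the rankings agree without any image information. Pathway members also move together, especially with a strong tumour versus normal contrast among the most variable proteins. Even a weak chance alignment with that contrast can send whole metabolic or immune pathways to one end of both lists. Preranked enrichment shuffles genes, ignoring this co-regulation, and Benjamini-Hochberg cannot repair the resulting p-values. Overlapping Reactome sets then count the same signal repeatedly. Dozens of shared pathways are thus quite plausible from a useless network.

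We should also ask what handling adds. If tumour and normal samples were stained in separate batches and placed in separate tandem mass tag sets, images and proteins could share a technical signal. Nothing here says they were, and the batch records can settle it. The overlap problem remains even with perfect handling.

So we would write that the two rankings gave concordant enrichment, which is expected from correlated molecular data and does not establish the network's validity. Next, we shuffle the probabilities across samples at least 1,000 times, keeping each sample's protein and RNA together, and rerun the whole analysis to see how often the overlap reaches 30. More directly, provided these samples were excluded from training, we test whether the probabilities separate the 14 tumours from the eight normals, reporting the area under the ROC curve with its confidence interval. To claim information beyond that distinction, we shuffle within each class. Until then, the network remains unevaluated.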